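Dear student,

A microbiologist who feeds a culture benzene and nitrate would naturally assume that rising nitrite means benzene is being eaten. In a heavily diluted community, however, nitrite can build up while the benzene sits untouched, probably because other members consume the medium's vitamins first.

An exercise physiologist may similarly assume that any drink not passed as urine stays in the body. But rich milk drinks can increase the water lost in stool, so they earn credit for fluid that the athlete never keeps. Both researchers give one explanation to a quantity that has several.

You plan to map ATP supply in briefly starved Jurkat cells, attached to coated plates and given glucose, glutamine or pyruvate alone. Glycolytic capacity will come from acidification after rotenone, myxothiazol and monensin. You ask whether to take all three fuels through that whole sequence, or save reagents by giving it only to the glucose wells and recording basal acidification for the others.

Your conversion also allows only one explanation, so any other contribution will enlarge the answer. Acid is your nitrite or your retained water, and glycolysis gets all the credit. You could overstate how well these cells cope without respiration.

In MCF7 cells, those drugs can leave an apparent capacity near a sixth of the glucose value with no sugar supplied, despite routine corrections. For Jurkat cells that is only a suspicion, but basal readings won't settle it, because glutamine wells can read zero until the drugs arrive.

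So take all three fuels through, with identical starvation and timing, and report each sugar-free result as a fraction of the glucose result. Unlike stool water, this background is unidentified and can't be confidently deducted. Work out capacities and flexibility with and without it in each experiment, and build your argument on what stays true in both.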